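A biochemist would naturally assume that if a kinase remodels a protein complex, collecting that complex will reveal it. But I read that Akt binds so few of its target complexes that the untouched majority hides the change. Collecting Akt itself recovers the affected ones.

My other reading concerned stressed cells. Some that start out dividing slip into a protective resting state, and counting them with those still dividing understates the benefit of rest. In both cases, lumping unlike members together mutes an effect.

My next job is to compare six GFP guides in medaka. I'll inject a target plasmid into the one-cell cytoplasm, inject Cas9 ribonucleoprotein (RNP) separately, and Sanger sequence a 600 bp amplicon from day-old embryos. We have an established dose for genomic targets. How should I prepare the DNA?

My template could be another mixture in which bystanders swamp responders. Nuclear plasmid corresponds to the Akt-bound complexes, and cytoplasmic plasmid to the remainder. In zebrafish, cytoplasmic copies probably escape editing, and whole-embryo lysis can make working guides look dead. For medaka, that's only a suspicion.

I'll borrow the zebrafish remedy, isolating nuclei with two cold spins through 1 M sucrose before extracting DNA, and starting at twice our genomic RNP dose. Using a known active guide and its cloned target, I'll also sequence the cytoplasmic supernatant. If the suspicion holds, the nuclear pellet should show more editing.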